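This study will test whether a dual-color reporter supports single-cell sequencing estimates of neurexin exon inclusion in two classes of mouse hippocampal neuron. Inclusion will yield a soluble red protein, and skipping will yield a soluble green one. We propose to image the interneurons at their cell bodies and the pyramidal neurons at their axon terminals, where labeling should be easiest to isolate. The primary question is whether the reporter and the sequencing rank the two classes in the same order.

Sampling will be amended so that both classes are measured at cell bodies. In larval Drosophila motor neurons, soluble reporters for mutually exclusive cacophony exons favor the dominant exon more strongly at terminals, whereas a reporter for a skippable exon does not. Neither behavior can be assumed for mouse neurexin. Under the original design, a location effect could create or conceal agreement with sequencing.

Terminal images will be analyzed separately. They will become eligible for pooling only if both compartments of each class, imaged in a few mice with matched, unsaturated settings, agree within a margin fixed beforehand.

A color-swapped construct will be imaged at the same settings to test dependence on color. For each construct, we will divide the inclusion signal by the skipping signal. Provided the constructs splice alike, the square root of the product of these ratios gives the molar ratio of reporter products. That value need not match native transcript proportions.

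The primary endpoint will be agreement in class order between sequencing and calibrated cell body ratios.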